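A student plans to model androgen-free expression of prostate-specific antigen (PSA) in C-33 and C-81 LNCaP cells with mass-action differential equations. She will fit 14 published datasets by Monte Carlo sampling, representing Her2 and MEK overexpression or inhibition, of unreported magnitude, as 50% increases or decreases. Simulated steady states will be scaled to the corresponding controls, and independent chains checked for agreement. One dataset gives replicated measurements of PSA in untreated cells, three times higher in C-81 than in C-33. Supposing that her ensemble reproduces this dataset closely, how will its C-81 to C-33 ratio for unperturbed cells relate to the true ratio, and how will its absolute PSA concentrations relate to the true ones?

I'll start with what the scaling removes. Dividing a simulated steady state by its control cancels any factor common to both. If I multiplied PSA output a hundredfold in both cell lines, the scaled predictions would be unchanged, so relative data cannot determine that factor.

The 50% assumption worries me more at first, because that error doesn't cancel. If a real overexpression was tenfold, the fit would exaggerate the sensitivity of PSA to Her2 or MEK. But could this move the untreated ratio? That comparison involves no perturbation and is constrained directly by its own dataset. The other datasets would have to pull the fit away from it, and I'm told the ensemble reproduces it closely. The distortion would therefore fall on the internal parameters and predicted responses.

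I also wonder whether the lines differ in something besides PSA expression, such as cell number at harvest. That could matter for unnormalised medium samples, but nothing here suggests such a mismatch, and I have no reason to discount a replicated threefold difference.

So I expect her C-81 to C-33 ratio to be about three and to match the true ratio within the measurement's uncertainty. That agreement is a fitted result and does not independently validate the mechanism. Her absolute concentrations will reflect her priors and starting parameters, and could be too high or too low, potentially by orders of magnitude, by about the same factor in both lines. Agreement between chains won't fix that scale. She would need to fit at least one calibrated absolute PSA measurement.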